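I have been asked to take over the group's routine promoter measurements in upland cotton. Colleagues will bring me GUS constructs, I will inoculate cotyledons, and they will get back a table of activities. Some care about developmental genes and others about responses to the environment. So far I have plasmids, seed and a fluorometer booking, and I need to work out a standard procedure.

Using whichever Agrobacterium is in the freezer would be easy, but that choice could decide the answers. I should ask each person whether faint signal or unintended stress is the greater danger.

For faint signal, I will begin with LBA4404. I can expect around four times the output of EHA105 and ten times that of GV3101, enough to turn an apparent blank into a measurement.

For stress questions, that strength has a price. LBA4404 switches on wound-responsive genes more strongly, so supposedly unstressed controls may already be induced. Silwet L-77 causes similar trouble. Those projects get EHA105 with 0.01% Tween 20.

Within a project, I will keep the strain and inoculation fixed, use intron-containing GUS, and measure at least three seedlings per construct. Each table will show activity after subtraction of a promoterless control in that strain.

I should not lean hard on ratios with so little behind them. Before starting, I will try one promoter in all three strains, reading GUS and checking GhWRKY40 against GhUBQ7 relative to untouched seedlings.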